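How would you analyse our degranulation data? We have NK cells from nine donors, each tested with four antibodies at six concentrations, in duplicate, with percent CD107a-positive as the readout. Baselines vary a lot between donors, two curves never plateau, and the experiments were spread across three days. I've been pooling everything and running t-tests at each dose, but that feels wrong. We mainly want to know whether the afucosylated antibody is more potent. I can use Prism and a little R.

I'd fit a dose-response curve for each donor and antibody, then compare log EC50 values within donors. Your n is nine. Pooling treats related wells as independent and lets donor variation swamp the antibody effect, while testing each dose doesn't directly measure potency.

In Prism, average the duplicates and fit a four-parameter logistic against log concentration, one donor at a time. Share the bottom across that donor's four antibodies, which handles the differing baselines, and share the Hill slope if the fits allow, since six points won't support much more. Leave the tops free and don't normalise each curve to 100%, because afucosylation can also raise the maximum.

Make your primary test a paired t-test on log EC50 for the afucosylated antibody against its fucosylated counterpart. Take the antilog of the mean difference (fucosylated minus afucosylated) and its 95% confidence limits to report a fold increase in potency. Plot the nine pairs joined by lines, and compare maxima separately. If all three comparisons matter, use repeated-measures ANOVA with Dunnett's test, or Prism's mixed-effects option if values are missing.

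The two curves without plateaus will have unreliable EC50s. If a common maximum is plausible, share the top with that donor's other curves, and check that your conclusion holds without those donors. Don't simply drop them, as they are probably the weakest responses. If it isn't plausible, compare the concentration needed to reach a fixed response, such as 15 points above baseline. Area under the curve is another fallback, although it mixes potency with maximum response.

Provided each donor's four antibodies were run together, pairing already accounts for day-to-day shifts. If not, add day in R with lmer(logEC50 ~ antibody + day + (1|donor)), though nothing can rescue an antibody that was only ever run on its own day.

If you have CD16 V158F genotypes, colour the plot by them, since F/F donors often gain most from afucosylation.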